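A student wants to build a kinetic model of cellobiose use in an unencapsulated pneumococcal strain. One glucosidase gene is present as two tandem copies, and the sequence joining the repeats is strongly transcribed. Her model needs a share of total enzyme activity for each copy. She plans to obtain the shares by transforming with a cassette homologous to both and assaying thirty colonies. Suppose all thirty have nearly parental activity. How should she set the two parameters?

Question 1. Can she give the copies equal shares and assume that each compensates for loss of the other?

No. That assumes her colonies include both knockouts. In a pneumococcal duplication with a strongly transcribed junction, the cassette can be found in the first copy in every clone, while the second supplies high expression. Favored recombination and failure of the other mutants to form colonies are possible explanations, but neither is established. Her readings fit very unequal shares too.

Question 2. How does she get measurements that she can assign to a copy?

She should collect around a dozen colonies across independent transformations. In the hope of favoring single insertions, she can dilute the donor DNA 1:10 six times in series, transform with 10 μl of each dilution, and pick from the weakest one that gives colonies. The essential step is then to type each clone with copy-specific and junction PCRs, using the parent for reference. She discards those with both copies hit or the junction missing. If both knockouts remain, she compares independent clones of each with the parent.

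Question 3. What goes into the model if only first-copy knockouts turn up?

They show only that losing the first copy costs little activity. She can first try for the other knockout with an arm unique to the second position, an unproven approach that cannot help if the insertion is toxic.

She can also test GFP plasmids bearing no promoter, the native promoter, or the junction with that promoter. She grows each in triplicate to an OD660 of 0.5, takes up the cells from 1 ml in 200 μl of PBS, and measures fluorescence, checking whether the junction construct slows growth. Extra junction signal points toward the second copy, but proves no requirement and is not an enzyme measurement.

Until she has both knockouts, she should model total activity with one parameter and leave the shares unassigned.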